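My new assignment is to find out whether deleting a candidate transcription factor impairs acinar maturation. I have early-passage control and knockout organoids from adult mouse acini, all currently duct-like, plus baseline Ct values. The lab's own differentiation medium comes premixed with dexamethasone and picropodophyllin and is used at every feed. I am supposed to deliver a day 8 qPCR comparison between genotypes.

I cannot interpret a maturation defect unless my controls mature. The premix works against that, since both drugs get redifferentiation started but dampen the late enzyme surge if they stay. Both genotypes could then look alike, with low Krt19 and Mki67 falsely suggesting that all went well.

I will make the medium without them, adding dexamethasone to 10 µM and picropodophyllin to 0.2 µM only for days 0–4, with a refresh on day 2. Full changes on days 4 and 6 will omit both.

Support for this timing is modest, and our base may behave differently. In extra control wells, I will therefore return each drug separately during days 4–8. For Amylase and Cpa1, ΔCt is target Ct minus reference Ct, and the benefit of withdrawal is 2^(ΔCt of add-back − ΔCt of withdrawn wells). Values above one favor removal.

Once the controls show late induction, I can compare the rise from day 4 to day 8 between genotypes. I will use several mice and match passages, because recovery weakens with passaging.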